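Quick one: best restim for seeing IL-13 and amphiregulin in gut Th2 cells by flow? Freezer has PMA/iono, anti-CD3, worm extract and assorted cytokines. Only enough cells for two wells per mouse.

Use PMA/ionomycin in one well and leave the other unstimulated. It is your most dependable option for seeing both cytokines, and the control helps with gating in autofluorescent gut preps.

1. Give the first well 50 ng/mL PMA and 500 ng/mL ionomycin for four hours at 37°C, with 5 to 10 µg/mL brefeldin A from the start. Early brefeldin matters because PMA drives shedding of amphiregulin that reaches the surface.
2. Give the second well brefeldin A alone. It may show real spontaneous production, so use pooled leftovers for fluorescence-minus-one controls.

Include a fixable viability dye and FOXP3, since gut Tregs also make amphiregulin. PMA lowers surface CD4, so gate generously or stain it after permeabilisation.

If your question is whether the cells respond to alarmins, swap the second well for IL-33 plus IL-7 at 10 to 20 ng/mL each, adding brefeldin for the last four of about six hours, and pool cells for the unstimulated control. Worm extract is only worth a well if you need antigen specificity, as it requires antigen-presenting cells and gives a smaller signal.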